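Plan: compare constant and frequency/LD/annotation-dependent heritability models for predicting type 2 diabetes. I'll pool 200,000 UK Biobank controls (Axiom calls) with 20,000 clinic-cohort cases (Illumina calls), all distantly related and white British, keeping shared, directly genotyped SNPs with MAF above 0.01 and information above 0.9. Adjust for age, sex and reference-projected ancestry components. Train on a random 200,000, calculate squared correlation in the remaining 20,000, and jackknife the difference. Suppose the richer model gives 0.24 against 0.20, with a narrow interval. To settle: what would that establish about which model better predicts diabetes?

Let's draw two boxes, with every case on Illumina and every control on Axiom. Disease and platform are the same column in our data. Any SNP called slightly differently by the two arrays therefore looks associated with diabetes. Keeping shared, common, high-information SNPs does not ensure that the calls agree, and ancestry components will not remove probe-specific errors. We cannot adjust for platform without removing the outcome.

Now we split at random. The test set inherits exactly the same confounding, so a score that learns the array is rewarded as though it had learned diabetes. Could that produce a gap of 0.04? It easily could, because small biases accumulate over thousands of SNPs. Calling errors also vary with frequency and sequence context, and do not follow normal LD, so models that weight SNPs differently will capture different amounts of artefact.

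The overall size is a warning too. With about 9% cases, an observed-scale R² of 0.20 to 0.24 implies an AUC of roughly 0.9. We would expect a real diabetes score trained at this size to explain only a few percent on that scale. The jackknife just measures the confounded difference precisely.

We would establish only that the richer model better separates these two datasets, probably mostly by platform, leaving open which better predicts diabetes. We should train and test with cases and controls genotyped together, such as UK Biobank's own, or at least evaluate both scores in an independent cohort where platform is unrelated to diagnosis.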